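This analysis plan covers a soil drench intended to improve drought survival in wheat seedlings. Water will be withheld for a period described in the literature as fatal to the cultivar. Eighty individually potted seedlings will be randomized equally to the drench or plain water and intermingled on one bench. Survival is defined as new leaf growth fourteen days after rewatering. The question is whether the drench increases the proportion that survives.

The analysis will be a standard comparison of two proportions. A reportedly fatal drought creates false evidence of protection when that report substitutes for an adequate control group, so that every survivor is credited to treatment. This design measures untreated survival directly in forty concurrent seedlings, above the roughly 26 per group needed to distinguish 90% from 50%. No redesign is therefore required. We will report both survivor counts, their difference in proportions with a 95% confidence interval, and a two-sided Fisher's exact test at the 5% level.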